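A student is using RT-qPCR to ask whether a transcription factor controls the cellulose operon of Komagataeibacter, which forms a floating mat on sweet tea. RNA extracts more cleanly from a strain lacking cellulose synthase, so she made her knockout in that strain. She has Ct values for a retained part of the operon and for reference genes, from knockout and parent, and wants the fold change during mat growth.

With efficient amplification, −ΔΔCt is the log2 expression ratio. Subtracting the parent removes the synthase deletion's own contribution, but leaves anything requiring both mutations. Her value thus equals the regulator's effect plus an interaction, which could supply a whole cycle, or twofold, by itself.

She should calculate 2^(−ΔΔCt), with a confidence interval, from a cellulose-producing knockout and parent grown as standing mats and fully homogenised. The difference between the two backgrounds' ΔΔCt values then tests the interaction separately. The precedent is a single reporter in another species, so only this comparison shows whether her strains are affected.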